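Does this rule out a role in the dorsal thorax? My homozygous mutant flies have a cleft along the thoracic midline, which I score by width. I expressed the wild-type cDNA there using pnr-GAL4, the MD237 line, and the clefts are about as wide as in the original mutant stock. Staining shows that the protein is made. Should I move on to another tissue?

A rescue measurement contains the driver's own effect as well as the transgene's. Your driver is a lethal insertion in pannier, which thorax closure requires, so it could be widening the cleft while the cDNA narrows it.

Before moving on, score mutants carrying one copy of that same driver chromosome without the cDNA. Subtract the rescue group's mean width from theirs and calculate a confidence interval. That difference measures rescue, including any correction of damage added by the driver. Until then, you know only that normal closure was not restored.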